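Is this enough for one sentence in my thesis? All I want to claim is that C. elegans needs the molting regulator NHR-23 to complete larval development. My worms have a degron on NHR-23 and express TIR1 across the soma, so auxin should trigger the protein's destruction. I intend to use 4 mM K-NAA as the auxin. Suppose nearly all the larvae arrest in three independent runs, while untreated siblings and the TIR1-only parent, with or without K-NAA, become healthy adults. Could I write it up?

Yes, that outcome would support your sentence.

The choice of auxin becomes a concern when a conclusion rests on a defect being absent, mild or tied to one stage. In worm larvae with TIR1 across the soma, for example, depleting the nuclear receptor NHR-25 stops most animals on 4 mM IAA and none on 4 mM K-NAA. Someone using only K-NAA would overlook that arrest, which is why such conclusions call for both compounds.

You are asking only whether the protein is needed, and you would have an obvious, repeatable defect with healthy controls. Whatever makes the two auxins differ, a result on IAA could not undo the finding that depleting NHR-23 stops development.

Carry out the experiment in the ordinary way:

1. Synchronize eggs or first-stage larvae of the tagged strain, and split them between 4 mM K-NAA and plain plates. K-NAA dissolves in water, so you have no ethanol to match. The plain plates show that the tagged strain can grow normally.
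2. Put the TIR1-only parent on both media. Its growth shows that the treatment is harmless without a tagged target.
3. Track at least 100 animals in each group for four days, counting arrested larvae and adults.
4. Complete your three runs, and show the counts for each beside its controls.
5. Give the compound, dose, TIR1 strain and starting stage in the legend.

Keep the claim as you have phrased it. In this kind of strain, NHR-23 depletion arrests larvae on either auxin but kills some only on K-NAA, so a statement about death would be a different question. Your statement about completing development doesn't depend on that distinction.

Use K-NAA alone, and if the plates look as you describe, write that NHR-23 is required to complete larval development.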